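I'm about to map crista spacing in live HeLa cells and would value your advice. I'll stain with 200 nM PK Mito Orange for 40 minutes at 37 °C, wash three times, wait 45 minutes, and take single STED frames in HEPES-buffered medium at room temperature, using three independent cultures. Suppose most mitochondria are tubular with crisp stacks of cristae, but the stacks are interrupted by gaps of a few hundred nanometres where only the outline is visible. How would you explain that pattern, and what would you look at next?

I'd read that as normal organisation, with groups of cristae separated by matrix spaces, many of which probably hold mitochondrial nucleoids. The dye labels inner membrane, so a stretch without cristae shows only the boundary membrane. A nucleoid is roughly 100 nm across, and one or a few with their surrounding material would fit your gaps well.

Could the cationic dye itself be disturbing respiration enough to remodel the cristae? If so, I'd expect swelling, fragmentation or disordered cristae, with fading signal if the potential collapsed. You have a modest dose, a washout, and tubules with crisp stacks right beside the gaps, so that is an unlikely explanation. Single frames also leave little time for light damage to reshape anything.

Next I'd add a live DNA stain such as PicoGreen and ask whether its puncta fall in the gaps more often than random positions along the tubule would. Some gaps may well lack DNA. For your map, report spacing within stacks separately from gap length, and summarise both by culture.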